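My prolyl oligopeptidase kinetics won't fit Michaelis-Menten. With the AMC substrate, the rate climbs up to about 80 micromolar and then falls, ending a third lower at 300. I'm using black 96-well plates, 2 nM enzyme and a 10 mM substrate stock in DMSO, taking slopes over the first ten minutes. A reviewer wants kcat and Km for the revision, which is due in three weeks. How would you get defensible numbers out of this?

My best bet is an assay artifact, starting with DMSO. Unless you matched the solvent, it rises from 0.8% at 80 micromolar to 3% at 300, enough to inhibit prolyl oligopeptidase. The other candidates are substrate precipitation, the inner filter effect and, lastly, real substrate inhibition.

One plate should separate them. Run 50 micromolar substrate with 0.5, 1, 2 and 3% DMSO. If the rate falls, make a 30 mM stock and hold every well at 1%. Alongside, prepare the substrate series without enzyme and look for turbidity at 600 nm, or a loss of substrate absorbance after spinning, and drop any concentrations that precipitate. Then spike 1 micromolar free AMC into that series. If its signal shrinks as substrate rises, correct each rate by that recovery, or excite near 380 nm, where the substrate absorbs much less.

Check your progress curves too, because 2 nM enzyme could consume much of the substrate in the low wells within ten minutes, inflating Km. Keep conversion below 10%, using earlier slopes or 0.2 to 0.5 nM enzyme with 1 mM DTT and 0.1 mg/mL BSA for stability.

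For the final data, run ten to twelve concentrations from about 0.2 to 5 times Km, solubility permitting, in triplicate on three days. Convert fluorescence with an AMC curve in the same buffer, fit by nonlinear regression and report confidence intervals. For kcat, titrate active sites with a tight-binding inhibitor such as KYP-2047, or state that you assumed fully active enzyme.

If the decline survives these controls, fit substrate inhibition, v = Vmax[S]/(Km + [S] + [S]²/Ki), and report Ki too. Simply trimming the high points would underestimate both kcat and Km. Should the parameters remain poorly constrained, give the reviewer kcat/Km from rates well below Km, with the controls showing why. The bench work should take about a week.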